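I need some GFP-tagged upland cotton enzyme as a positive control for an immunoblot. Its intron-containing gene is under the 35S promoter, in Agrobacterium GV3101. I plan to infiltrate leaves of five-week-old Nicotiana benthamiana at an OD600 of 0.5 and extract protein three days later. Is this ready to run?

The usual fear is that the bacteria will make the protein themselves, but your intron prevents that.

A cotton project using a stock tobacco method does catch my eye, since living hosts react differently to the same delivery procedure. That causes trouble when the method is moved to an unsuitable host, or when the host's reaction is read as normal regulation. In upland cotton cotyledons, GV3101 gives about a tenth of LBA4404's signal, and EHA105 about a quarter. One starts with LBA4404 there, or with EHA105 and 0.01% Tween 20 if stress matters, because LBA4404 and Silwet L-77 both boost wound transcription.

Only your gene comes from cotton, however. The host is N. benthamiana, where GV3101 is a well-established choice, and you are drawing no conclusions about regulation. Keep your strain, infiltrate at the planned density, and extract on day three for the blot.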